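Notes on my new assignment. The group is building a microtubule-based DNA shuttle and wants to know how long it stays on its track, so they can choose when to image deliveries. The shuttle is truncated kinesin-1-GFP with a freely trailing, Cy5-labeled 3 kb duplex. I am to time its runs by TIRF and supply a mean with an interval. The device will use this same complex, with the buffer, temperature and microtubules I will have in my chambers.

My first thought is whether I need bare motors alongside. Trailing DNA of this length can stretch a truncated kinesin-1's runs to somewhere near one and a half times their bare duration. That matters when someone uses DNA-carrying runs to describe the motor alone, or picks one kind of run as the zero-load reference for an effect of force. Then I would measure both in the same movies.

Here, though, the complex I am timing is the complex they will use, under the same conditions. Whatever the DNA does to the duration belongs in the answer. A bare-motor value would not change their imaging schedule, and dividing by 1.5 would make my number wrong.

So this is an ordinary dwell-time measurement. I will select moving spots that show both colors, use long microtubules and movies, and check that bleaching is not ending runs early. I will fit the durations allowing for my detection minimum, bootstrap the mean, and hand it over as the shuttle's run duration in device buffer.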